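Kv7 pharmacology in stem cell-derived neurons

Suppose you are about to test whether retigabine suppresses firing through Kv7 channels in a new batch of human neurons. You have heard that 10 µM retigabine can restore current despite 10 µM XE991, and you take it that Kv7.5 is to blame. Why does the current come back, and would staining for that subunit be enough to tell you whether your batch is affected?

Current that survives a blocker is still available to an opener. In cloned Kv7.3/Kv7.5 at −20 mV, approximately half survives 10 µM XE991, and 10 µM retigabine enlarges it to more than the initial amplitude. No additional target is required. Cloned Kv7.4 loses most of its current and gets little back.

The reason for this contrast is less secure. Poor sensitivity of Kv7.5 to XE991 is a good candidate, but Kv7.3 might be conferring a stronger retigabine response. A Kv7.5 stain therefore cannot settle the matter.

1. Profile the Kv7 subunits, for example by quantitative PCR and immunostaining, to learn which channels could be present. Do not rank subunits by staining brightness, since antibodies differ in the signal they give.

2. Record Kv7 current from a few neurons in vehicle at your working voltage, and call it Iv. Outcomes vary from one laboratory to another, and native channels need not match clones.

3. Apply 10 µM XE991 until the decline has ended, and call this current Ix. Reading too early exaggerates the surviving fraction, Ix/Iv.

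4. Add 10 µM retigabine without removing XE991, and call the result Ir. This is the decisive recording, as it shows what the channels are doing during your firing assay. One convenient index is (Ir − Ix)/(Iv − Ix), which is zero for no recovery and one for a return to baseline.

5. Measure firing under the same drug conditions. Brisk firing in XE991 does not establish full block, and voltage or calcium traces can reveal a reversal without identifying the channel behind it.

6. Read the two measurements together. Where current recovers, do not cite suppressed firing as evidence of a second target. Where firing falls although current remains nearly absent, schedule tests of other targets for that batch.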